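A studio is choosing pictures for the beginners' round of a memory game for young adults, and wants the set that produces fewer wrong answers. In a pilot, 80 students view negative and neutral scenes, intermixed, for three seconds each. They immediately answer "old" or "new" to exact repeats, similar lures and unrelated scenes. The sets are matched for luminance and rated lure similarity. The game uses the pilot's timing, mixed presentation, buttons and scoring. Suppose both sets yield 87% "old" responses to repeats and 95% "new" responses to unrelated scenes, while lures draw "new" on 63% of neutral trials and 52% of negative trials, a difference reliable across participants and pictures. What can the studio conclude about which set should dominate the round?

The studio wants fewer wrong answers, so I need to see where each kind of picture ends up on the scoresheet. Repeats are missed 13% of the time in both sets, and unrelated scenes are wrongly called old 5% of the time in both. Lures are wrongly called old on 37% of neutral trials and 48% of negative trials. With only two buttons, there is no "similar" response into which those answers could have gone.

At viewing, negative scenes might capture attention and be remembered better, but any such benefit has produced no extra hits here. Luminance and rated similarity are matched, which makes simple picture differences a weak explanation. A few odd images or players are also unlikely to be responsible, because the gap holds across both.

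At the decision, players might just be readier to call negative scenes old. Equal responses to repeats and unrelated scenes argue against a general bias, and a false alarm would lose the same point whatever its cause. I cannot establish that emotion blurs detail, but the choice does not require that mechanism.

Moving into the game, a longer delay or different scoring could alter the ranking, but both are unchanged, and students are reasonable stand-ins for young adults. Increasing the neutral share could make the remaining negative scenes more distinctive, or add interference among neutral ones. That might change the size of the gap, though I see little reason to expect a reversal while presentation stays mixed.

I would make neutral pictures dominate the beginners' round. The pilot shows eleven fewer errors per hundred lures, with no observed cost elsewhere. If the three trial types are equally common, that means about 18% wrong answers for neutral pictures against 22% for negative ones. I am confident about the direction and less sure of the exact gain, so my only check would be the lure error rate among early players.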